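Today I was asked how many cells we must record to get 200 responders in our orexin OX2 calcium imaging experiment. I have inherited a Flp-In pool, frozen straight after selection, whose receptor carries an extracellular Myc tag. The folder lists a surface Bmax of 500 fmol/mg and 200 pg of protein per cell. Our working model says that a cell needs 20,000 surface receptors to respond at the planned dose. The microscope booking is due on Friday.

A quick answer of "about 200" could leave us with half the responders we need. The mean is M = 0.602 × 500 × 200, roughly 60,000, which is triple the threshold. But nearly every cell clears that threshold only if the cells resemble one another, and all I know is that they survived selection. Even with one integration site, certain receptors give pools running from blank to very bright. I have no reliable odds for this one.

So I should stain before booking. I'll label chilled live cells for Myc, matching the surface binding, and set the cytometer's cutoff with parental cells. A permeabilised sample would also count receptor stuck inside. I'll subtract background, rescale all the intensities to average M, and resample them. If a share p exceeds 20,000, we need about 200/p recordings, plus a margin for chance.

Could I skip the stain? To find out, I hold M fixed, make a fraction f negative, and give the others a lognormal with mean m = M/(1 − f) and CV c. Then σ² = ln(1 + c²), μ = ln(m) − σ²/2, and p = (1 − f) × Φ[(μ − ln 20,000)/σ], where Φ is the standard normal cumulative probability.

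With c = 0.35, setting f to 0, 0.25 and 0.5 calls for about 200, 270 and 400 recordings. With c = 1.5 and f = 0.5, it is about 460. These are hypothetical cases, but the booking more than doubles across them, so I need the measurement. I'll also rerun with a small count on the negatives, which could matter if our response threshold is too high.

Before sending a number, I'll confirm that my simulated cells match M, the measured negative share and the bright tail. In a pilot well, I'll stain Myc after recording calcium and compare the responses of positive and negative neighbours.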